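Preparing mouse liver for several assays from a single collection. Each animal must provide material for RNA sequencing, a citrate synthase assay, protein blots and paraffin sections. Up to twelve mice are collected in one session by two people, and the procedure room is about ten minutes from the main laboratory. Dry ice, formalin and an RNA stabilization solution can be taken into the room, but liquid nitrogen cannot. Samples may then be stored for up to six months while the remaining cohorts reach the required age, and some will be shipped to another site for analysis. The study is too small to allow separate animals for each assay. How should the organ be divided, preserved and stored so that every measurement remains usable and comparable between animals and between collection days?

Freeze tissue on dry ice for enzymes and blots, stabilize the RNA, and fix one slice.

1. Standardize fasting and time of day, and balance groups across sessions. Euthanize one mouse at a time, with one person dissecting and the other preserving within five minutes.
2. Always sample the same positions in the left lateral lobe.
3. Freeze three 50 mg pieces on metal prechilled on dry ice, for citrate synthase, blots and backup. Store at −80°C.
4. Put 30 mg, under 5 mm thick, into ten volumes of stabilizer. Refrigerate overnight, drain and store at −80°C.
5. Fix a 3 mm slice in twenty volumes of formalin for 24 hours, transfer to 70% ethanol and embed within a week.

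Ship frozen samples on dry ice and blocks at ambient temperature. Extract and assay all cohorts together in randomized batches.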